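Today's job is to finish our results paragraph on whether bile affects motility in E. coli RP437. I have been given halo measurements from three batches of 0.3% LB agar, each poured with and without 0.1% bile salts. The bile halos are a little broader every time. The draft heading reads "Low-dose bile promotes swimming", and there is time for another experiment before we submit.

That heading has to wait. Even this little bile can soften 0.3% agar, letting unchanged swimmers spread farther. The size of that bias is unknown, so I will compare bead sinking in sterile plates.

To separate cells from gel, I will grow them with and without bile, wash gently, inoculate bile-free plates at once and measure early. Finding nothing could just mean they recovered. My deciding test will therefore be filming cells still in their respective broths for speed and motile fraction. Meanwhile, I can claim only altered spreading.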